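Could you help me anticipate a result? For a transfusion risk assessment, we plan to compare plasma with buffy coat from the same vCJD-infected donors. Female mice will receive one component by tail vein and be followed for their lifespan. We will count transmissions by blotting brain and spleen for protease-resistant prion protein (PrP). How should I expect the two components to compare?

You are comparing totals through a single identifying feature, although your groups may produce different versions of the thing counted. Any version without that feature drops out of the tally. Gene-finding software makes a similar mistake in some microbial genomes: it skips a gene copy cut short at the end of an assembled stretch of DNA, and lists one copy where two exist.

Your overlooked copies would be atypical infections. Mice given vCJD blood intravenously can have deposits that only spinal cord immunohistochemistry reveals, even when they reach old age looking well. Sick mice can also carry transmissible disease without detectable abnormal PrP. These forms happen to be relatively commoner after plasma, so although I cannot predict your attack rates, expect plasma to look safer beside buffy coat than it is. The same bias could flatter a blood filter.

Record limb and tail weakness, and fix brain, spleen and three levels of cord from every mouse, keeping frozen tissue for your blots. Immunostain all fixed tissues, and score vacuolation blind against age-matched recipients of uninfected blood. For each component, report blot-positive cases, cases found only by staining, and suspected cases with signs or lesions alone. List an otherwise negative mouse without cord histology as indeterminate.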